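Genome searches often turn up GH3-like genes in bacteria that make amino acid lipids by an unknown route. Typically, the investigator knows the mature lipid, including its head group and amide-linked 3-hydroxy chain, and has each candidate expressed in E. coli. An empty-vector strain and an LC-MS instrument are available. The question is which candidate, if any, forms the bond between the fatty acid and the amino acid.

Start from what a product peak requires. An adenylating enzyme uses ATP and Mg²⁺ to activate a free fatty acid, then transfers the acyl group to an amino acid. A peak therefore reports both activity and substrate supply, and a blank cannot tell you which was missing.

Living E. coli leaves that supply uncontrolled. Its acyl chains travel mainly as thioesters, which suits acyl-ACP users such as OlsB, and it converts imported acids to acyl-CoA. This may explain, though it is not proven, why an active GH3-like enzyme can produce nothing detectable in cells. It follows that the first screen should use lysate with every reactant added.

Peak size also depends on which acid is offered. The mature lipid reveals what the native pathway incorporates, but that hydroxy acid can perform far worse in the assay than a non-hydroxylated one. Hence both kinds are needed.

1. Obtain candidate and empty-vector extracts at approximately 1.5 mg/mL protein.
2. Because long-chain acids barely dissolve, disperse palmitate and the expected hydroxy acid individually. Dry 10 µL of 200 mM acid with 100 µL of 0.1% Triton X-100, add Tris and sonicate for 20 minutes.
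3. Complete each 200 µL reaction with 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and the amino acid, for which 1 mM is reasonable but untested.
4. Allow 30–60 minutes at 30°C. Add 500 µL methanol and 250 µL chloroform, carry through a Bligh–Dyer extraction and pool organic phases from several reactions.
5. Since amide formation loses water, search for M = fatty acid + amino acid − 18.011. Include diacylated products of hydroxy acids, which host enzymes appear to form.

The same chemistry dictates the controls: product should be absent with empty vector and greatly reduced without ATP, magnesium or fatty acid. Adding lysate with the right O-acyltransferase to the hydroxy acid reaction should yield mainly mature lipid, and a native gene deletion tests the biological role. The substrate preference is known only qualitatively and for one enzyme, so vary chain length and amino acid for each homologue.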